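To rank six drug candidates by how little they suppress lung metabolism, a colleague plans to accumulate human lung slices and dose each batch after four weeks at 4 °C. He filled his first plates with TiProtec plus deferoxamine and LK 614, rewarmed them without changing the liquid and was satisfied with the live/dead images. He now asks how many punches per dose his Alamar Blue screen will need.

Remove both iron chelators from the storage recipe before estimating replicates. On this schedule, deferoxamine and LK 614 can leave roughly fivefold less metabolic activity, giving the drugs little signal to suppress. Live/dead images do not reveal that loss. Since the evidence is narrow, confirm the choice by storing each donor's punches both ways for four weeks, rewarming for three hours in the storage solution and comparing blank-corrected Alamar Blue signals as fractions of the fresh baseline. Then size the screen from the signal and variability of the better formulation.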